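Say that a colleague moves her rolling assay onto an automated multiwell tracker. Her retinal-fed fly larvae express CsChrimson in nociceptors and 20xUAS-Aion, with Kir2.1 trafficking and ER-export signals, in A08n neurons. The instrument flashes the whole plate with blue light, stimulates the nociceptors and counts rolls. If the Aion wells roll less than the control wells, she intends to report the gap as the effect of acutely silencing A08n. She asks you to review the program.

That report would attribute the entire gap to the flash, although these larvae respond poorly before any blue light arrives. Opening Aion still inhibits them further, so the plate can look convincing while the baseline is abnormal.

The most useful change is genetic. She should use 5xUAS-Aion, which suffices for silencing.

The program also needs three readings: before opening, after opening and after closing. She can open Aion with 460 nm light at 0.08 mW/cm² for about 30 seconds, which avoids activating CsChrimson, and close it with 595 nm light at 7 mW/cm². Between steps, CsChrimson needs 30 seconds of darkness to recover.

She should compare the first reading with driver-only and effector-only wells. If it differs, she should shield the plate from stray light, deliver closing light and rerun it. Recovery calls for better light control, whereas a lasting deficit calls for trying weaker expression and checking again. Once the first readings agree, she can report the reversible drop in rolling as the effect of acute silencing.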